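How far off is "off"? I've been reading that mouse fibroblasts carrying large T, an inhibitor of the damage regulator p53, still turn on p53's targets when DNA damage is heavy and prolonged. Probably the signal rouses enough of the inhibited protein.

Then there is Pichia yeast, in which a strong secretor can blacken a colony blot without the methanol that supposedly switches production on. Low output probably builds up until the stain saturates. Both baselines still contain the machinery that they are assumed to lack.

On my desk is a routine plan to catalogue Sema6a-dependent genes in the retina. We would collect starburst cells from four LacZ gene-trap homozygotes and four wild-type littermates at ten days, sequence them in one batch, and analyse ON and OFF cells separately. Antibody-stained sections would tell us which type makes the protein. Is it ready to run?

My baseline also keeps its machinery, and subtracting a partly active baseline shrinks a difference, sometimes to nothing. The cassette stands where large T or withheld methanol stood, with splicing around it as the likely escape. For all its strong phenotypes, this trap apparently retains enough function to spare OFF arbors, which a deletion shrinks. I can only suspect that transcription behaves similarly, but an empty OFF list could fool me into reporting an ON-specific programme.

So the plan isn't ready. I want a germline deletion, made by crossing floxed males to Sox2-Cre females, backcrossed, and shown by western blot to lack the protein. The trap stays only if it matches that deletion in each cell type at the same age and background. I'll also test any antibody-negative verdict on OFF cells against single-cell expression at several developmental stages.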